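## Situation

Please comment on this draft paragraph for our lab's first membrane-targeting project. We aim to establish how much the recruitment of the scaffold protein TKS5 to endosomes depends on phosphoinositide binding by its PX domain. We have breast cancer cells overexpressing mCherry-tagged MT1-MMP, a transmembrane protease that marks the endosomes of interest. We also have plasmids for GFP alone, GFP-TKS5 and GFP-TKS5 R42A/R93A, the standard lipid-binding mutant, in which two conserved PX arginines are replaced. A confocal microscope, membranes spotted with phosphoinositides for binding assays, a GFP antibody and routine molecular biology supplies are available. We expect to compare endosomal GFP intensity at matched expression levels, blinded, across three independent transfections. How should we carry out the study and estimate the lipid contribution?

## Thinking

The natural estimate is one minus the ratio of mutant to wild-type endosomal enrichment, after subtracting GFP alone. For that to measure lipid dependence, the mutation must remove lipid binding and little else, and the rest of the setup must be neutral. Let's see whether it is.

Free GFP covers cytoplasmic background and recruitment by the tag, and matching expression handles differences in abundance, so I'd drop those worries. Residual lipid binding is possible, but your spotted membranes can reveal any gross failure of the mutation.

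The marker is harder to dismiss. MT1-MMP crosses the membrane, so overexpressing it covers the very endosomes you are measuring with cytoplasmic tails, facing a scaffold built to bind proteins. I know as background that these two proteins work closely together, although binding here remains a possibility. Extra tails could hold the mutant on endosomes and make lipid look dispensable. Matching GFP would not fix that, and deleting the tail would disturb the protease's trafficking.

Now suppose the PX domain itself contacts that tail. Replacing two arginines could then weaken protein binding too, directly or through folding, and exaggerate the lipid contribution. A blank lipid strip would look identical either way. So the mutant could mislead in either direction, and we need to remove the lipid while leaving the protein intact.

I would run your three blinded transfections, probe the strips with matched lysates and the GFP antibody, and buy a VPS34 inhibitor. Treat all three constructs briefly with inhibitor or vehicle to deplete PI3P, the likeliest endosomal ligand, imaging before the compartments swell. Also sample cells from barely detectable to high mCherry, and compare enrichment at matched marker levels.

Take the fractional loss of wild-type enrichment after inhibition, at low mCherry, as your estimate of PI3P dependence. If the mutant already sits at that level and falls no further, I'd be fairly confident in it. If it sits lower, the gap could reflect another lipid, incomplete depletion or a lost protein contact, and should stay unassigned.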